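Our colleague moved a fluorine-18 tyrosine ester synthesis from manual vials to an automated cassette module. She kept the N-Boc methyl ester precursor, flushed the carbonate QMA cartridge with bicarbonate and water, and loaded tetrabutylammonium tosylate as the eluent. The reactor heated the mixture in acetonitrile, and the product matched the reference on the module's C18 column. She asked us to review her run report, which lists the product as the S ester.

Signing this report would probably put an S label on nearly racemic material. C18 cannot distinguish enantiomers, and automation does nothing to stop base from removing the alpha proton. Tosylate enters the cartridge neutral but pushes basic anions out, and her bicarbonate flush makes the eluate more basic than water alone would. For this precursor, tosylate is barely better than hydroxide.

We recommended the following revision.

1. Replace the precursor with the N-trityl tert-butyl ester. This matters most, since it can give essentially one enantiomer even with hydroxide. Expect a moderate loss with a Boc tert-butyl ester. If the methyl ester is essential, validate trityl protection or esterification after labeling.
2. Install a 46 mg carbonate cartridge rinsed with only 2 mL of water. Test any other treatment on spares, comparing the pH of 4 mg of the tosylate salt in 0.5 mL of water before and after passage. Changing to a nonbasic counterion also requires a yield check.
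3. Program fluoride trapping, a 0.5 mL anhydrous methanol wash, and elution with 4 mg of the salt in 0.5 mL of methanol.
4. Dry for 5 minutes at 60 °C under reduced pressure and argon. Deliver precursor in 0.5 mL of anhydrous acetonitrile and try 5 minutes at 85 °C.
5. Resolve a racemic standard by chiral HPLC, then measure precursor and product. Enantiomeric excess is ee = 100 × (S − R)/(S + R), using peak areas.
6. If the esters coelute, hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. Treat a standard of known ee identically.

We added that the precursor ranking is only a guide, and that the conditioning advice rests on pH in water. Her own chiral traces must establish what the module delivers.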